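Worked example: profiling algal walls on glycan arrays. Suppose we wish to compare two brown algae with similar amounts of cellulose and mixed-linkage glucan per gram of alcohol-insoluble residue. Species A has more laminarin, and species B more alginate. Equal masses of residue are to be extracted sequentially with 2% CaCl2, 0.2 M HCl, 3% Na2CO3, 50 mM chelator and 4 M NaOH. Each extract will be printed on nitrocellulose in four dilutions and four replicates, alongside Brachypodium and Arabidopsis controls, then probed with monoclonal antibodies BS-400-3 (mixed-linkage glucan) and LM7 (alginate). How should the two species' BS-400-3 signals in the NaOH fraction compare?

The two species should give similar BS-400-3 signals in the NaOH fraction, within the precision of a semi-quantitative array.

Mixed-linkage glucan that is held firmly in the wall largely survives the milder extractions and is released when strong alkali swells the cellulose network and disrupts hydrogen bonding. We start with equal masses of residue containing similar amounts of this glucan and of cellulose, so comparable amounts should reach the membrane.

Laminarin also contains β-1,3-linked glucose, so could the extra laminarin in species A inflate its signal? It would have to remain until the last extraction, stick to the membrane and be recognised by the antibody. Each step is unfavourable. Laminarin is a small, soluble storage glucan, and most will leave in the CaCl2 and acid extracts. Its short chains are retained poorly on nitrocellulose. Finally, BS-400-3 recognises a β-1,3 linkage set among β-1,4-linked glucose residues, whereas laminarin has a β-1,3 backbone with some β-1,6 branches. Any remaining trace should contribute very little.

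The extra alginate in species B should not shift the comparison either. It is a chemically different polymer, built from uronic acids, and is mostly removed by carbonate and chelator before the alkali is added. That difference should appear as stronger LM7 binding in species B, chiefly in the carbonate extract.

Brachypodium, a grass rich in mixed-linkage glucan, should give a strong BS-400-3 signal, while Arabidopsis, which lacks it, should stay near background. For the algae, we average the four replicate spots and compare dilutions at which the signal is not saturated. Their NaOH dilution series should roughly overlap, giving an A to B ratio near one.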